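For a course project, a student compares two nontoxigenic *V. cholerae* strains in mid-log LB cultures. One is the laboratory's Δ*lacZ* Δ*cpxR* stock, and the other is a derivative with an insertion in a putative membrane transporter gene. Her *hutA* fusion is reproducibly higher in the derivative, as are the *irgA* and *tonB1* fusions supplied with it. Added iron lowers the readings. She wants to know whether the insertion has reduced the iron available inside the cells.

Report Fur derepression consistent with reduced iron availability, taking the readings at face value.

**Question 1. When would high *hutA* expression give the wrong impression?**

It misleads when loss of RND efflux activates CpxR, which induces *hutA* in LB while leaving other Fur targets unchanged. Iron then lowers the signal by turning Cpx off, an effect shared by removal of siderophore synthesis. Distinguishing that situation from shortage takes several Fur targets and strains lacking *cpxR*.

**Question 2. Could that be happening in her cultures?**

No, it could not. Both strains already lack *cpxR*, so CpxR cannot produce the difference, whatever the transporter carries. The parallel rise of separate operons is what relief of Fur repression predicts, and the response to iron agrees. She has no further Cpx controls to build.

**Question 3. How should she finish the analysis?**

She should normalize each activity to culture density, divide the derivative's value by the stock's, and present the ratios with their variation across independent cultures. Her conclusion applies to the medium and growth phase she sampled.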